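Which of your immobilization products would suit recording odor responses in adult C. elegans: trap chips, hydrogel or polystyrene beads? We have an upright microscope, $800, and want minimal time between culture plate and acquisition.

I don't sell products, but I'd choose trap chips. They load in minutes, need no paralytic and expose the nose to rapid odor switching. Ask for a quote covering chips, tubing, gravity reservoirs and a valve, as $800 may be tight. On an upright, check that the coverslip can face the objective with tubing clearance underneath.

- Hydrogel is better for many animals or long recordings, and may be cheaper, but it typically needs UV curing and slows odor exchange.
- Polystyrene beads (0.1 µm, on 10% agarose pads) are cheap and quick, but the coverslip prevents controlled odor delivery.

If you plan to image AWC, allow for time off food, since its off response to a brief odor pulse can be absent straight off the lawn. This may not hold in every lab, so before optimizing for speed, compare freshly picked worms with some held on an unseeded plate, starting with 30 to 60 minutes.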